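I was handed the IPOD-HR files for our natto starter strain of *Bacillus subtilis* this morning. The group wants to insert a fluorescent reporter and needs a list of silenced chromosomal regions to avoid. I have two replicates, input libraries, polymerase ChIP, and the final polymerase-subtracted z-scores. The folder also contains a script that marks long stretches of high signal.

That script could leave Rok-bound DNA looking like a safe insertion site. Rok domains score negative in *B. subtilis*, much as AT-rich H-NS regions often do in *Vibrio cholerae*. Poor recovery at the interphase does not tell me that DNA is bare, and a gentler cutoff would still miss these regions.

I will run the script once as written, then again on scores multiplied by −1 with fresh thresholds, saving two lists. Every trough must also appear in IPOD versus input before polymerase subtraction. Otherwise I might blacklist a busy gene whose dip came from the correction. Both lists need low polymerase occupancy, agreement between replicates, and enough uniquely mapped input.

Next I will check the sign at known Rok targets, since our protocol might behave differently. Before applying any composition filter, I will test each list for AT content and mobile elements against shuffled intervals of equal length. The group should avoid both classes, although attributing either to Rok will take binding or deletion data.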